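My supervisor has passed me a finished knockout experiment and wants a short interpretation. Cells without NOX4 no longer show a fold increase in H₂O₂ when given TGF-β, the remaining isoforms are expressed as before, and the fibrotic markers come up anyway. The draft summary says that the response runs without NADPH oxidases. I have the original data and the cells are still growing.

Do these cells actually make less peroxide? Fold changes can't tell me. They might idle higher than controls, because NOX1 can keep output up on unchanged expression while shared p22phox goes up. My first job is to put all four conditions on one axis, as H₂O₂ per milligram of protein per hour. I also need partner subunit levels. If the knockout is high and flat, I'll add NOX1 siRNA briefly and require both peroxide and markers to fall. Published experience is mixed, so I'll hold that summary until I've checked.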